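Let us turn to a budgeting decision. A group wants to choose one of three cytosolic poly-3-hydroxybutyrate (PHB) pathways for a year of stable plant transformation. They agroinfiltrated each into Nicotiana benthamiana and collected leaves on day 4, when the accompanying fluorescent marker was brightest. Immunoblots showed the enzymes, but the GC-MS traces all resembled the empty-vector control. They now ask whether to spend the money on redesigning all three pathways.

Those leaves were only four days old as an experiment. Cytosolic PHB accumulates slowly, and a working pathway can give no detectable polymer even while expression peaks. These blanks cannot justify a redesign.

I would have them repeat the screen before spending anything else. They should infiltrate about ten replicates per pathway, with P19 and at matched densities, include pathway-free controls, and mark the patches. On day 5, they should re-infiltrate every patch with the same mixture made from fresh cultures. On day 13, they should record damage, freeze about 100 mg per sample and measure PHB by calibrated GC-MS. Fear of toxicity is a poor reason to harvest before there is anything to measure.

Only when a reference construct exceeds both the controls and the quantification limit should they rank the candidates for transformation. A blank immunoblot at that stage disqualifies nothing, since polymer can outlast the enzymes. Nobody has shown this timing to be optimal, so keep both the second dose and the wait unless you test them separately.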